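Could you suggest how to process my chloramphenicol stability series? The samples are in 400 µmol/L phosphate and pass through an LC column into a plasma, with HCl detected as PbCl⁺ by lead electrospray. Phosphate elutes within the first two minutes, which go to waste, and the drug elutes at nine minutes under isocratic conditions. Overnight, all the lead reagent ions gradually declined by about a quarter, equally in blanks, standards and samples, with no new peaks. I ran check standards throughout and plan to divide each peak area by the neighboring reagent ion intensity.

Go ahead with that normalization. It would mislead you if phosphorus entered the plasma together with the drug. In that case, lead reagent ions become PbH₂PO₄⁺, which probably remains able to ionize HCl, and their decline exaggerates the chlorine loss. Your phosphate goes to waste well before the drug appears, so it cannot drive that conversion. A gradual decline shared by blanks and standards points to ordinary drift in the spray or ion transmission.

For each injection, sum PbOH⁺, PbNO₂⁺ and PbNO₃⁺, including their hydrates, over a steady stretch of baseline just before the drug peak. Integrate PbCl⁺ above its local background and divide the area by that sum. Treat the calibrants identically, plot their ratios against concentration, and read the samples from the line.

As in any long sequence, confirm that the normalized check standards stay within your usual acceptance limits. Then express each time point as a percentage of the starting concentration. You do not need a separate phosphate correction.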